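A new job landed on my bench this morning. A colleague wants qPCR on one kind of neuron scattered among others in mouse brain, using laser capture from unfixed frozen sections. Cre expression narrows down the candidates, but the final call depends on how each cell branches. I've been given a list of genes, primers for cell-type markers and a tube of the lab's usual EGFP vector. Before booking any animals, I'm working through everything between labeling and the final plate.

The deciding question is what I'll still see at the capture microscope. Freezing and thawing breach membranes, and soluble EGFP fades within seconds to minutes during air-drying, apparently by leaking out. A fixed trial would falsely reassure me. Farnesylated GFP is also lost, while a nuclear reporter would tell me nothing about branching.

Could gentler handling rescue our vector? For somata alone, I'd try that before replacing it. EGFP or tdTomato can persist if I embed fresh, barely warm sections onto cold slides, keep them frozen and hurry them through 70%, 95% and 100% ethanol and xylene. But dendrite visibility under those conditions is untested.

So I need a fluorophore joined directly to a multipass membrane protein, which keeps the outline visible after drying and dehydration. Standard Cre-dependent eNpHR3.0-YFP will do, as will ChR2-YFP. I'll read the map, because an intervening 2A or IRES would set the YFP free. I'll also ask whether a working pump or channel could disturb our genes.

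Next comes a complete unfixed pilot, starting near 10% labeling and adjusting until I can follow individual dendrites. Support for this approach is qualitative, from dentate gyrus and cultured cells, so I can't assume it covers other regions or similar-looking subtypes.

On collection days, I'll cut at 10–12 µm and allow five minutes of air-drying. Right before capture, slides get 75%, 95% and 100% ethanol, 30 seconds apiece, and one minute of xylene. I'll judge dendrites at about 40× and lift somata before they bleach, lysing each batch within about an hour.

Each sample needs 100–300 somata combined on one column. With roughly 2–3 pg from each, low-input amplification must precede qPCR.

For controls, I'll run the markers and capture unlabeled neighbors, hoping for about tenfold more reporter mRNA in my targets. Overlapping cells will contribute some contamination. Measuring RNA integrity will take a separate collection of several thousand cells.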